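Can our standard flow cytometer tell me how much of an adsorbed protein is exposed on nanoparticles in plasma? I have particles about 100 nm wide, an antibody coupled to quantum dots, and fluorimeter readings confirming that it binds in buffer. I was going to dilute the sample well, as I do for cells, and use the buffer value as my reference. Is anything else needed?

Cytometer events from particles this small generally arise when many cross the laser together, because one alone barely scatters enough light. Dilution therefore destroys your measurement. For 100 nm polystyrene, begin around 10¹²/mL, threshold against a probe-only blank, and hold concentration and settings constant. You will obtain averages only.

The bigger issue is plasma itself. At 50%, expect just 5–20% of your buffer fluorescence, even after removing the free target. A loose protein layer is the suspected cause. Check that you could still detect a twentyfold fall.

Run probe titrations in both buffer and depleted plasma, shaking for an hour at 37 °C. Acquire without washing, subtract background, and compare the plateaus of Hill fits.

Then swap the order of addition. Plasma, wash, then probe tests whether epitopes remain. Probe, wash, then plasma tests for optical artefacts. If both match buffer and residual free target is negligible, plasma is obstructing access to retained protein. Only a few targets on polystyrene and silica support that percentage, so measure yours.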